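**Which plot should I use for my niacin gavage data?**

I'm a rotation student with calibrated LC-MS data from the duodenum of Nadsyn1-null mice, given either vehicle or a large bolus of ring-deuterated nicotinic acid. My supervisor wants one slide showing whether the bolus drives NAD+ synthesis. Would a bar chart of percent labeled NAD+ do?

**Best answer:** Your deuterium is all on the ring, which can be discarded along the way. BST1 can swap it out of nicotinic acid riboside for ordinary nicotinamide, giving nicotinamide riboside and then unlabeled NAD+ without NADSYN1. Your bars could stay flat despite substantial synthesis.

Plot stacked labeled and unlabeled NAD+ in nmol/g, and report dosed-minus-vehicle differences with confidence intervals. The total tells you whether the pool expanded. A matching unlabeled gain, plus more labeled nicotinic acid riboside and unlabeled nicotinamide riboside, points to swapping. BST1's responsibility remains unproven in vivo, and checking it means deleting Bst1 too.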